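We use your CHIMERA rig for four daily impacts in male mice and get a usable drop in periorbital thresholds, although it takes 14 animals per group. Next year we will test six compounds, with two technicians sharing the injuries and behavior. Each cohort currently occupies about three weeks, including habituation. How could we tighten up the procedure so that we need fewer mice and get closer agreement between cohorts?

Start with the behavioral testing, where two technicians probably add the most variation.

1. Have one technician deliver all impacts and the other test blind. If they must swap, balance groups between them.
2. Habituate for three days, average two baselines, and randomize by baseline within cages.
3. Verify piston velocity daily, standardize isoflurane time, and log righting times. Center impacts over bregma using external landmarks, and ink the piston to check each technician's placement. Hits about 5 mm forward can leave thresholds near sham while delaying righting just as much.
4. Choose one primary timepoint and analyze log thresholds, adjusting for baseline and cohort. A baseline correlation of 0.5 saves about a quarter of the animals.
5. Test two or three compounds per cohort against shared vehicle and sham groups, with sumatriptan as a benchmark.

Pilot this once and recalculate power before cutting numbers, since partial drug reversal could need more than 14. If hypersensitivity is stable, a crossover suits short-acting compounds and saves the most mice.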